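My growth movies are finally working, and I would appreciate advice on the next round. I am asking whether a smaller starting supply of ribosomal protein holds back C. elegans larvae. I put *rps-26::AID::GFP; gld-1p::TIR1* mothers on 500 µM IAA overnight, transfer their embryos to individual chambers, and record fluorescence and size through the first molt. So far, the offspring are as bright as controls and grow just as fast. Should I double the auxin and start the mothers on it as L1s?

The *gld-1p* in your genotype is what catches my eye. That driver can leave hatchling RPS-26 unchanged even when mothers spend their whole lives on 1 mM, so your proposed increase is unlikely to help. It works mainly in the distal gonad, and maturing oocytes may replace what was lost, though expression strength or timing could also be responsible. Since your larvae are not depleted, their normal growth does not yet answer your question.

Rebuild the strain with homozygous *sun-1p::TIR1*, which acts in the germline and early embryo. Raise mothers without auxin to L4, then give them 250 µM for 24 hours at 25°C. Move 1.5- to 2-fold embryos into auxin-free chambers with food. The drivers have not been compared extensively, so check background-subtracted fluorescence per area against untreated hatchlings of the new strain. Adjust the dose only then, aiming for 10-15% less.

Plan on about 100 larvae per condition across three runs. Calculate d(ln V)/dt, where V is volume, over 2.5-6 hours after hatching. By the first molt, both the deficit and the slowdown will have largely disappeared.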